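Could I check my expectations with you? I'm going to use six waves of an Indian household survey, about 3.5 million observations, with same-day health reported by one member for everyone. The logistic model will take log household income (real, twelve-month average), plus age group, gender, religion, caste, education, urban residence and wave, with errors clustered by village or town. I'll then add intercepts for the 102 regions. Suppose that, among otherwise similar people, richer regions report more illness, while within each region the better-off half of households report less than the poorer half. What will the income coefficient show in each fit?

Let's split log income into a region's mean and a household's distance from that mean. The first fit blends both slopes, weighted roughly by their shares of income variance after adjustment. Region intercepts leave us only the within-region slope.

Could the straight line mislead us? A plateau or threshold would change the coefficient's size but preserve its sign. To overturn the contrast between halves, we would need a strong reversal in the tails, which is unlikely, especially with income averaged and logged.

We should also remember that we measure one person's reporting. Greater awareness in richer regions, or overlooked illness in larger households with higher total incomes, could produce these gradients without any true health difference. That limits interpretation, but the predictions stand.

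With region intercepts, then, we expect a negative coefficient, meaning an odds ratio below one. Without them, we expect it to be pulled upward, towards zero or beyond. Your suppositions don't fix that first sign. If, for illustration, a fifth of the income variance lies between regions, it turns positive only when the regional slope is more than about four times as steep as the within-region one. Fitting regional mean income and household deviation together will show us both.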